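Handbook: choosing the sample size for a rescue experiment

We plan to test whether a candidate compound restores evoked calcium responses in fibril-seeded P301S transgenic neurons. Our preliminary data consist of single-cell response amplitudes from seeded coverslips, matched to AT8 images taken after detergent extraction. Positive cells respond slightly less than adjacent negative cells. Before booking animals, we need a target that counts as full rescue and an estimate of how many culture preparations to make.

Most people would take the neighbours' response as full rescue and power the experiment on that small gap. However, extraction can hide seed-induced AT8 staining in those neighbours. If a fraction f is equally impaired, the gap shrinks by a factor of (1 − f). Sample size scales with the inverse square of the effect, so f = 0.5 roughly quadruples it, while the rescue target is itself impaired.

1. Stain seeded and unseeded P301S pilots for AT8 and MAP2, fixing in 4% paraformaldehyde before any detergent. Evidence for hidden pathology is slim and results elsewhere are mixed, so we must check ours.
2. Count negative neurons. If few remain, seed less or incubate more briefly to preserve internal controls.
3. Measure responses in P301S and wild-type cultures, seeded and unseeded, because existing data lack an independent baseline.
4. If pilot AT8 depends on seeding, leave recorded coverslips unextracted and verify insoluble tau in sisters. If it is high regardless, classify inclusion status blind by MC1, pFTAA or extraction, and skip steps 6 and 7.
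5. Use matched imaging settings that capture faint neurites, plus a low exposure to avoid saturating inclusions.
6. Set trial limits for soma intensity, neurite intensity and puncta density at the 95th to 99th percentiles of identically processed unseeded P301S cells, which define background.
7. Score blind: dense somatic aggregates, early pathology above those limits, or baseline throughout. Also plot responses against AT8 burden, since staining need not imply dysfunction.
8. Compare classes within coverslips under several limits, and compare negative neighbours with unseeded P301S cells. Any shortfall may reflect missed pathology or network effects.
9. Use neighbours as the rescue target only if they are plentiful and match unseeded cells. Otherwise use unseeded cultures, making no cell-autonomy claim. Calculate sample size from the expected rescue of that gap and the variation between preparations.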